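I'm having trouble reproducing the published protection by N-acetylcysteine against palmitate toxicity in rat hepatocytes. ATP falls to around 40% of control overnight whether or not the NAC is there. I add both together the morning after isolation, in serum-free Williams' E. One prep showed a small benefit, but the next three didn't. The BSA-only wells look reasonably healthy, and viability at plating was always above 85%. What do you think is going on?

I suspect your palmitate challenge is too harsh for NAC to rescue, or is injuring the cells largely independently of oxidants. One small benefit in four preps is compatible with no effect.

1. Unbound palmitate may be higher than in the paper, especially without serum. Match its fatty acid to BSA ratio, or start near 3:1 and test 100, 250 and 500 µM, aiming for ATP around 60 to 70% of control.
2. NAC may need a head start to support glutathione synthesis. Try 1 and 5 mM for two hours beforehand and throughout exposure. Make it fresh and adjust to pH 7.4, since it is acidic and oxidizes in solution.
3. Glutathione may not be limiting. Williams' E already supplies cysteine, cystine and some antioxidants, so NAC may add little compared with the paper's medium.
4. ATP may be missing the protection, because surviving cells can still have impaired mitochondria. Measure LDH release too, particularly if the paper scored cell death.

I'd cross the palmitate doses with pretreatment and simultaneous addition, including NAC alone, then measure glutathione at six hours and ATP and LDH overnight. Include palmitate plus equimolar oleate as a rescue control. If oleate protects while NAC raises glutathione without helping, glutathione shortage probably isn't driving the injury, and I'd look at JNK and ER stress.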